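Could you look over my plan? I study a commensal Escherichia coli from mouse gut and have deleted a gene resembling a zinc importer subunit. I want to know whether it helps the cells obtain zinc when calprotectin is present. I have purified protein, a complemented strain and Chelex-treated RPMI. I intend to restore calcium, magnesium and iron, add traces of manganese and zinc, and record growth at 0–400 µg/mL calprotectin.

Change the medium for your main series to 25 µM final MnCl₂ with no added zinc. Calprotectin binds both metals, and a working zinc importer cannot cure manganese starvation. With only traces of each, your parent strain may stall alongside the mutant, hiding a real defect.

Divide µg/mL calprotectin by 24 to get its manganese capacity in µM. Your top dose binds about 17 µM, so 25 µM leaves a surplus.

Keep 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ in the medium. Mix four parts with one part protein in buffer containing 3 mM CaCl₂, which supports tight binding. Run control series with neither manganese nor zinc, with 25 µM zinc, and with both.

Inspect the curves, then divide growth at 10–12 hours by that of the same strain and medium without protein. An uptake mutant should lag with manganese alone and recover with zinc. Confirm using TPEN in rich medium, including zinc rescue and your complemented strain.

Results differ among labs, so first pilot the doses, timing and manganese tolerance in your isolate.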